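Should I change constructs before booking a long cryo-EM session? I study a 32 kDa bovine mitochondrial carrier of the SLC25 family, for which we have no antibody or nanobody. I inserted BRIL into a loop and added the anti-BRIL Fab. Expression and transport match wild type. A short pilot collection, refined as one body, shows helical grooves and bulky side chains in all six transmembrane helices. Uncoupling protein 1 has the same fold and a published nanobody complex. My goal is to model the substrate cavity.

Keep your construct and book the session.

The time to worry about BRIL is when its junctions bend. Alignment then follows the Fab, which looks excellent while the membrane protein smears out. In that situation it is worth grafting a relative's nanobody-binding loop and supporting residues onto the target, then enlarging the nanobody with the universal Fab, NabFab.

Your pilot already answers that concern, because you see side chains throughout the carrier itself after refining everything as one body. Those features would wash out if the carrier were swinging appreciably against the Fab. Your fusion is rigid enough, and borrowing the uncoupling protein 1 epitope would cost you new cloning and validation without fixing any problem you have.

Prepare the complex as before, confirm that the Fab coelutes, and collect a full dataset under the same conditions. Classify and refine as usual, finishing with local refinement around the carrier if it helps. Check local resolution in the cavity before placing side chains, and treat the insertion site as engineered when you describe the model.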